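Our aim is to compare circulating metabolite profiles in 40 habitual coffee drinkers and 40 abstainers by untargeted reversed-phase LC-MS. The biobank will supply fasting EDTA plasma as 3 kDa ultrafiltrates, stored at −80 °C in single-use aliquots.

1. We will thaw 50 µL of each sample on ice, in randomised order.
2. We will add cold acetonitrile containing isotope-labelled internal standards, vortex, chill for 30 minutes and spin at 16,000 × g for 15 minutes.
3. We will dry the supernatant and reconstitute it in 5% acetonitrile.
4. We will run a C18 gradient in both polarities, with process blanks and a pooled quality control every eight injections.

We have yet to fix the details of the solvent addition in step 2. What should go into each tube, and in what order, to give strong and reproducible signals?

The samples arrive as 3 kDa ultrafiltrates, which changes how I read step 2. Cold acetonitrile, a long chill and a hard spin are there to precipitate protein, but albumin and nearly all the other plasma proteins will have stayed behind on the biobank's membrane. What reaches the tube is mostly water, salts, EDTA and small molecules.

I wonder whether the solvent could still earn its place. It normally releases metabolites bound to protein, but that bound fraction has already been removed, so the comparison will mainly describe the free pool whatever is added. It also stops enzymes, but those are too large to pass the filter. Nor would I count on it for desalting, since much of the salt would remain dissolved, and salt leaves a C18 column near the solvent front anyway.

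Against that small benefit, I see several ways to lose signal. A high proportion of acetonitrile could bring down some very polar compounds, drying could remove volatile ones, and redissolving the residue adds variation between tubes. Drying would allow concentration, but with only 50 µL to begin with there is little to gain, and the salts would be concentrated too. Injecting a mostly aqueous sample does not worry me, because it suits the start of the gradient and should keep early peaks sharp. The randomised order and pooled controls already deal with drift.

I am therefore fairly confident that the strongest and most reproducible signals will come from dropping the precipitation and the drying. I would put the 50 µL of ultrafiltrate in the tube first, then add 10 µL of labelled standards in 30% acetonitrile in water. That gives 60 µL at 5% acetonitrile, with very little dilution. I would vortex, spin briefly in the cold to settle any particles, and transfer to a low-volume vial for injection, preparing the blanks and pooled controls in the same way.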